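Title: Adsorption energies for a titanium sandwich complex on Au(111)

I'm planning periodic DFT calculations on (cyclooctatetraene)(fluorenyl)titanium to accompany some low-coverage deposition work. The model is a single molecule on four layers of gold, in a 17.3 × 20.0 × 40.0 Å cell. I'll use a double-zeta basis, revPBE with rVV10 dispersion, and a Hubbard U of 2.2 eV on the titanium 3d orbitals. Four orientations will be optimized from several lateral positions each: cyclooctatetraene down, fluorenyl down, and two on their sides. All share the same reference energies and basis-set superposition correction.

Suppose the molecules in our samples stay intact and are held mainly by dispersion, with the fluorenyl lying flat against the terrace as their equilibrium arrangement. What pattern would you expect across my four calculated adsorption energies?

Let's start with what touches the gold. Dispersion rewards close contact, and a flat fluorenyl offers thirteen carbons against eight for cyclooctatetraene. On its side, the molecule presents mostly ring edges and hydrogens, although both ligands can contribute.

Could our functional reorder these? Pairing revPBE with rVV10 may shift absolute binding by a few tenths of an electronvolt, but much of that error is shared between orientations. To reverse the ranking, the unshared part must exceed the advantage of the larger contact, which is unlikely unless two geometries are nearly tied.

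We should also ask what the supporting ingredients do. Gold can accept charge, and U affects how readily titanium gives it up, but with intact, mainly dispersion-bound molecules this should be secondary. The double-zeta basis artificially rewards close contact, which our superposition correction addresses provided we evaluate it for each geometry.

So we expect fluorenyl down to have the most negative adsorption energy, with its best lateral positions differing only slightly. The other three should bind less strongly, by a few tenths of an electronvolt as a rough estimate. Their internal order is less secure, because a side-on start may tilt to gain fluorenyl contact or even relax into the fluorenyl-down minimum.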